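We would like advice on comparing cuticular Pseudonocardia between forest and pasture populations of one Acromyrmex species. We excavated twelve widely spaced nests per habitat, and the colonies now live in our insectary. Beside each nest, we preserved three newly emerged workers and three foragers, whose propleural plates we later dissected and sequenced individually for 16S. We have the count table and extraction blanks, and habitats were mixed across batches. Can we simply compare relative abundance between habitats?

Your sequences come from plates of workers preserved beside the nest, so you can read them as natural cuticular communities. Trouble arises when workers are sampled after living in captivity, where they can gain new bacteria, or when whole bodies are extracted, which mixes in gut Pseudonocardia. Neither happened here, and the colonies' later move to the insectary has no bearing on your samples. Go ahead with the usual comparison.

1. Inspect the blanks and read depths. Remove evident reagent contaminants, mitochondrial and chloroplast reads, and failed libraries, applying the same rules to both habitats.

2. For each worker, divide Pseudonocardia reads by total retained bacterial reads. Keep samples in which the genus is a minority, since that is normal in the field. Judge very faint signals against the blanks.

3. Average those proportions within each nest, separately for newly emerged workers and foragers. Abundance changes with age, so pooling the classes could obscure a habitat difference.

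4. Plot the nest means by habitat and age. The nest is your independent unit, which gives you twelve replicates per habitat. This matters most for your uncertainty, because treating nestmates as independent would make the result look too precise.

5. Within each age class, calculate the difference between habitat means. Test it by shuffling habitat labels among nests, and obtain a confidence interval by resampling nests within habitats. Apply a Holm correction to the two tests.

6. Repeat the calculation with counts rarefied to a common depth, to see whether uneven sequencing affects the conclusion.

Report the difference and its interval as a comparison of relative abundance on the propleural plates in these populations. Read proportions do not measure the number of bacteria per ant, but they suit the question you have asked.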